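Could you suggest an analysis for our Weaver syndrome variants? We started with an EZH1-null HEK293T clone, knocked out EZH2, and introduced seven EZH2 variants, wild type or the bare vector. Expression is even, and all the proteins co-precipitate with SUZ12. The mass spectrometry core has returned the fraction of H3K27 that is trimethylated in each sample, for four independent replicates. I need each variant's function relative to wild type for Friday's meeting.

Use the bare vector as your baseline. For each replicate, calculate 100 × (variant − vector)/(wild type − vector) from the trimethylated fractions, then present the mean and spread.

I would ask for a catalytically dead rescue as the zero if your cells could make EZH1, because it can increase after EZH2 loss and retreat upon rescue, leaving the vector control misleadingly high. Since you began with an EZH1-null clone, that compensation cannot occur. Your existing controls are enough for Friday's figure.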